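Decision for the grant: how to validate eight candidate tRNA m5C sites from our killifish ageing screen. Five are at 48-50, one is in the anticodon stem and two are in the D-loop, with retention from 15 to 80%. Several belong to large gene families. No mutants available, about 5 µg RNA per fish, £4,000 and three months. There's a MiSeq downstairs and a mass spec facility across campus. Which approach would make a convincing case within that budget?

I'd use targeted bisulfite amplicon sequencing on the MiSeq for all eight, backed by mass spectrometry on two or three purified tRNAs. Amplicons establish reproducibility, but only independent chemistry shows that the mark is m5C.

Use six new fish per age group and 500 ng to 1 µg each, with UMIs added at reverse transcription. Design primers against converted sequence, avoiding candidate sites, or ligate an adapter where space is tight. Include unmodified transcripts of each tRNA as folding controls and Asp C38 as a positive. Aim for 1,000 molecules per site, add about 20% PhiX, and report by family wherever genes are indistinguishable.

If either D-loop site is at 20, 20a or 20b, check whether expressed family members encode T there. TGIRT often reads acp3U as C, a false signal that amplicons could reproduce and transcripts wouldn't expose. For mixed families, add an AlkB-treated library without bisulfite to measure your enzyme's miscall rate. Keep the site only if retention clearly exceeds that contribution or persists in C-encoding members, identified by other positions.

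The five sites at 48-50 are classic NSUN2 positions and need little more. Spend the mass spec on the D-loop and anticodon-stem candidates that survive. Pull these down with biotinylated probes from pooled RNA, allowing tens of micrograms per target, so pilot recovery early. Ask for RNase T1 fragment mapping plus nucleoside analysis, since nucleosides alone can't distinguish your site from m5C at 48-50 in the same molecule.

Allow roughly £1,700 for sequencing and controls, £1,600 for pulldowns and mass spec, and £700 for repeats, subject to quotes. Finish the amplicons by week six. If material falls short, m5C immunoprecipitation of fragmented RNA offers weaker independent support, and I'd label the unusual sites provisional.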